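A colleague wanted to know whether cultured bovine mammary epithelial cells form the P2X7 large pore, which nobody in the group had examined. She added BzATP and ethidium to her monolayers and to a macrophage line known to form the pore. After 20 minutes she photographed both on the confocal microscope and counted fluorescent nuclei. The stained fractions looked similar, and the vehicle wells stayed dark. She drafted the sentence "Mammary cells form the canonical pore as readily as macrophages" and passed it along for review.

That sentence could credit the cells with a pore they do not form. The canonical pore passes cations up to roughly 900 Da, whereas ethidium is small enough to enter cells with more restricted permeability. Such cells can equal the macrophages in a final count while shutting out a larger dye. A single photograph also hides a late start.

The essential revision is to add TO-PRO-3 (671 Da as the salt, against 394 Da for ethidium bromide) and record when each dye enters.

1. For both cell types, run each dye in parallel wells with vehicle, BzATP, and BzATP plus a selective P2X7 antagonist.
2. Verify activation through a calcium response that needs extracellular calcium and is reduced by the antagonist.
3. Image every few seconds for at least 20 minutes at 37°C with controlled pH. Excite ethidium at 543 nm and TO-PRO-3 at 633 nm, collecting near 605 and 661 nm.
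4. Set each dye's threshold at its vehicle mean plus three standard deviations. Report the percentage positive and the time to first uptake, omitting shedding cells, which can stain without a pore.
5. Watch for blebbing, and check caspase-3 activation and viability at about 20 hours.

She can claim support for the canonical pore if both dyes enter and the antagonist inhibits them. If the macrophages admit both and her cells admit only ethidium, she should write "ethidium permeability without detectable large-pore formation under these conditions" and try longer or stronger stimulation to catch slow entry. If the macrophages also exclude TO-PRO-3, the assay needs troubleshooting.

Should the dyes disagree, she can retest differentiated cultures and seek truncated receptors with splice-junction PCR and an antibody that does not require the C-terminus. Evidence for such disagreement is narrow, and its link to truncation is only correlational. The dyes also differ in charge, so she should not quote an exact size cutoff.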